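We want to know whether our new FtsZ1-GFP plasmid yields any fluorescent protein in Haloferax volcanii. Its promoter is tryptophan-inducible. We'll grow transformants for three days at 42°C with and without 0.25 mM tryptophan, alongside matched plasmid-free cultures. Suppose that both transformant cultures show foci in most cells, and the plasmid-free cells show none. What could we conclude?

**Best answer:** Most people would ask about autofluorescence, but your matched plasmid-free cells would exclude it.

A positive "off" sample suggests residual output meeting a sensitive detector. Strongly secreting Pichia yeast can likewise stain fully on blots without inducer, probably because modest production saturates the stain.

Stationary Haloferax does leak, so equal frequencies of foci can conceal unequal amounts. Uninduced spots are multiple, small, about tenfold dimmer and gone after roughly 12 hours of regrowth. Continuous induction gives single, bright, persistent foci, probably aggregates.

But you ask only whether fluorescent protein is made. Leaked or induced, assembled or aggregated, it comes from your construct. You could conclude that the plasmid yields fluorescent protein, so run the test as it stands.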